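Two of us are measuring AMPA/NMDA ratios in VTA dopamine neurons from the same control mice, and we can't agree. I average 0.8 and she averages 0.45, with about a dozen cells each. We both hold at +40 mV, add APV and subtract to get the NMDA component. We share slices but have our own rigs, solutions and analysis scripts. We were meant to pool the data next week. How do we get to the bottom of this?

My first bet is a difference in analysis, followed by solutions. Swap raw files today and run both scripts on every cell. If the gap follows the script, you can probably fix it without recording again. Plot individual cells by mouse too, since VTA ratios vary widely and a few outliers can move a mean of twelve.

Compare baselines, averaging and measurement windows on one cell together. The current remaining in APV is AMPA, and the total minus that is NMDA. Check that you both use each component's own peak at +40 mV. Reading NMDA at a late time point raises the ratio, as does picking a noisy maximum from a small AMPA current.

If the gap stays with the recordings, compare solutions and protocols. Spermine in only one internal can lower that person's ratio by blocking outward current through calcium-permeable AMPA receptors. Incomplete APV block raises it, as does a residual GABA current, because both get counted as AMPA. Agree on one cesium internal, 100 µM picrotoxin and 50 µM D-APV (or 100 µM DL), applied until the response plateaus. Match magnesium, any added glycine, temperature and junction potential correction. Rundown during wash-in gets counted as NMDA, so require a stable baseline and less than 20% change in series resistance.

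You may also be choosing different neurons. Medial and lateral VTA cells differ in their ratios, and selecting for a large Ih favors lateral ones. Compare cell locations, identification criteria and stimulating electrode positions.

If that doesn't settle it, record for two or three days with shared solutions and one script, swapping rigs halfway. A gap that disappears implicates solutions, one that follows the rig suggests voltage, temperature or perfusion, and one that follows the person suggests cell selection or stimulation.

Pool next week only if common reanalysis resolves it. Otherwise keep experimenter as a factor, and make sure you each contribute to every experimental group.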